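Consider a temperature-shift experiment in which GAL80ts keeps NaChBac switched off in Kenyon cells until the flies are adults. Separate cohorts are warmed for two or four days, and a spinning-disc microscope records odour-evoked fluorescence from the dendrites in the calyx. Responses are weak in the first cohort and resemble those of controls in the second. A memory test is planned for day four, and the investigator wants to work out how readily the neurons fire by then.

Start with what produces the signal. As a rough model, a compartment's calcium response is

C ≈ g × (aN + bP),

where N is spike count, P is slow depolarisation, a and b are their contributions to calcium entry, and g is local gain.

One value of C cannot determine N. If N collapses while P or g rises, C can return to normal. Days of NaChBac expression can indeed leave Kenyon cells nearly spikeless with normal dendritic and axonal responses, although the compensating gain is inferred. Each step follows from this ambiguity.

1. Because the cells change over time, record on day four. Use about ten cells per group, with identically warmed controls lacking NaChBac.
2. Because excitability is spike output for a known input, make somatic whole-cell recordings in vivo. From about −60 mV, inject one-second steps from −40 to +100 pA in 10 pA increments, adjusting until controls fire reliably.
3. To separate N from P, count only fast, narrow spikes, verifying these small events by eye. Score plateaus exceeding 100 ms separately.
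4. Compare rate against current, peak rate and input resistance. Unchanged resistance argues against a leak artefact.
5. To establish that the channel works, step in voltage clamp from −100 mV to voltages up to +30 mV. Apply a 50 ms moving median, subtract the current in the final 100 ms, and find the inward peak in the first 100 ms. Expect a few hundred picoamperes. Analyse with and without recordings below 0.8 GΩ, which can mask it.
6. Because somatic calcium stays reduced when the processes recover, use it as corroboration or as the fallback. Average odour ΔF/F over all somata, since thresholding would discard silenced cells.

A higher spike curve means excitation, which NaChBac does produce in some neurons. A lower curve means suppression and calls for another manipulation, validated likewise. Finally, pilot locomotion, because warmed flies may walk too little for the memory test.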